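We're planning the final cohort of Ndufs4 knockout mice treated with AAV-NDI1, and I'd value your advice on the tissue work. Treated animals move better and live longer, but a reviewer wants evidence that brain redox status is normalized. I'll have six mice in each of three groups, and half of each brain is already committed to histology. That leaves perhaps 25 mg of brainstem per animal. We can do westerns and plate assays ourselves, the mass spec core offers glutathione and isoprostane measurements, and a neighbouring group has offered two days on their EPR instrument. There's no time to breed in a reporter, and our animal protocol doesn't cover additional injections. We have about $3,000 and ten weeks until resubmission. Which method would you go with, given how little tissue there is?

I'd use the core's LC-MS assay for GSH and GSSG, which addresses redox status directly and needs little tissue.

1. Confirm price and input for 18 samples, allowing roughly 10 mg each. Pilot on spare wild-type and untreated knockout tissue to check there's a difference to rescue.
2. Snap freeze immediately with identical dissection times, before any fixative is used. Extract with N-ethylmaleimide, following the core's protocol, because oxidation during handling inflates GSSG.
3. Run one blinded batch and report both concentrations and their ratio, with confidence intervals.

Save the remainder at minus 80°C for F2-isoprostanes, your best second readout or fallback if tissue and budget allow. I'd skip EPR, since without injected probes it needs fresh tissue and considerable optimization to report on ROS.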